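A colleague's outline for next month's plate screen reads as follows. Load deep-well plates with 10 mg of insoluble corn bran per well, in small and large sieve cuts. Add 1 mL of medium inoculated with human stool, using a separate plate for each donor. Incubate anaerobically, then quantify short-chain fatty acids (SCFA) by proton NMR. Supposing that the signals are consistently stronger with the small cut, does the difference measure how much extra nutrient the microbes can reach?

**Review:** It would show that the small cut yields more, but could exaggerate the part played by access. Using plates and NMR does nothing to separate feeding from other effects of particles. Stool communities make modestly more SCFA over 24 hours in minimal medium with 5% glucose when glass beads are present, and more again when the beads are finer. Because labs get differing results, please check this on your plates.

Give each donor bead-free wells and wells with washed, autoclaved beads matching both cuts, at 10 mg and 250 mg. Keep glucose identical across these wells. Run one set at 5% in Bacteroides minimal medium and another in your medium, dosed to give roughly the bran's SCFA. Read SCFA and pH after 24 hours at 37°C, comparing within donors.

A fine-bead advantage at equal mass means access may not be the whole story, though it cannot be subtracted as a correction. A rise confined to 250 mg settles nothing, as bran can offer far more surface. Add these wells before running the screen.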